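The crystal violet assay is meant to measure how much biofilm bacteria build in a well. Dissolving the stain combines the film on the floor with a ring at the waterline. If the floor supplies a tenth of the signal and alone triples, the total rises by just a fifth. Wherever an unresponsive part dominates a measurement, a large effect becomes a small one that is expensive to detect.

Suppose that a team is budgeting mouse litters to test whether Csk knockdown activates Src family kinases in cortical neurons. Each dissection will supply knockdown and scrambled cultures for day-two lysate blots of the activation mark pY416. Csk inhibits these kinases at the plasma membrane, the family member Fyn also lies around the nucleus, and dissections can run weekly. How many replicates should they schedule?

The answer depends on what goes into the lane. Kinase at the membrane resembles the responsive floor, while the perinuclear supply probably acts as the ring. Knockdown can activate the former and leave lysate pY416 nearly flat, so the team could spend many litters reaching a false negative.

They should size the experiment from a pilot that measures surface-associated kinase. This means labeling intact cells with sulfo-NHS-biotin (0.5 mg/mL, 30 minutes, 4°C), quenching, and lysing in 1% Triton X-100 with phosphatase inhibitors. Without SDS, the kinases accompany tagged proteins onto streptavidin beads. For each culture, they should divide pull-down pY416 by input pY416, then divide the knockdown ratio by its paired control. The mean and scatter of those values will set the number of biological replicates needed for a one-sample t test against one.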